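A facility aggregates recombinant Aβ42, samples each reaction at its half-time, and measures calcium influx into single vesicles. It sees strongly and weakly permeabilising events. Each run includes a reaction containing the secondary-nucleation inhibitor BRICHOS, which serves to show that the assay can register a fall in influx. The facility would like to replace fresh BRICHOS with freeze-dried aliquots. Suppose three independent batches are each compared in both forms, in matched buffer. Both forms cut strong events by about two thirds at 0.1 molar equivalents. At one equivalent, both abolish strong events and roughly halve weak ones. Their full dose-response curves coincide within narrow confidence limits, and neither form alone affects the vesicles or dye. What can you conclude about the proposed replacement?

The job of this control is to show that the assay can register a fall in influx, so what matters is whether freeze-dried BRICHOS produces the same fall as fresh protein. Drying could unfold some of it or change its assembly state, and either could alter its potency.

The result at one equivalent would not persuade me alone. Strong events are already abolished there, so a preparation that had lost half its activity might look just as good. At a vanishingly small dose the forms would also agree, because neither would do anything. But at 0.1 equivalents strong events fall by about two thirds, leaving room to move in either direction. The full curves also coincide within narrow limits across three independent batches, so saturation is not hiding a meaningful loss.

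I next wonder about the sampling time. Very early there would be few oligomers to suppress, and very late an inhibited reaction might still be producing them after an uninhibited one had finished, making the inhibitor look harmful. Sampling each reaction at its half-time compares similar extents of conversion, where secondary nucleation should be substantial. It is also the condition under which the control will actually be used.

The surviving weak events do not trouble me. They might come from species formed by a route that BRICHOS blocks poorly, although these data do not establish that. Both forms leave the same residue, so its origin has no bearing on the substitution.

Could the fall be an artefact? Salts carried through drying might change aggregation or calcium entry, but the buffers are matched. The protein might disturb membranes or quench the indicator, but neither form alone affects the vesicles or dye. An artefact would also have to compensate for lost activity at every dose, which seems very unlikely.

I conclude that the freeze-dried aliquots are a suitable replacement for this control, and I would switch. Since the comparison does not establish shelf life, I would run the routine control at 0.1 equivalents and watch for drift from the two-thirds reduction as the aliquots age. I am confident that no further validation is needed first.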